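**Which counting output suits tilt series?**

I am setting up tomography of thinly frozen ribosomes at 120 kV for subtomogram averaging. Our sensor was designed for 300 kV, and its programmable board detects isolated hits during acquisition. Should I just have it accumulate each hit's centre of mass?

That would build position errors into every tilt. In broad hits, a faint tail, probably backscatter, pulls the centre of mass off the entry point. The brightest pixel locates them better, but spreading the count works best because it suppresses high-frequency noise.

Have the board add 1/N to each pixel of hits covering N ≥ 5 pixels, and keep sub-pixel centroids for the rest. Support comes from single-particle work on one detector model, so save some raw frames and compare the rules by half-map correlation with alignments fixed.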